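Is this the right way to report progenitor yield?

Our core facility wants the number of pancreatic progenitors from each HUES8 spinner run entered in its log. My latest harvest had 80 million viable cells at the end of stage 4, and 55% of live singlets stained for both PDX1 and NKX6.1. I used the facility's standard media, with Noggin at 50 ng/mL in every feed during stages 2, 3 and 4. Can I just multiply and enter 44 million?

Yes, 80 million × 0.55 gives 44 million, and that is the number to log.

This calculation can overstate usable progenitors when cells are differentiated with no BMP inhibitor, because many double-positive cells may then also express the intestinal marker CDX2 and give little endocrine output. Your feeds contained Noggin through all three stages, so you have no reason to discount the count or restain for this entry. Write "44 million PDX1+/NKX6.1+ cells", include the percentage and total, and continue with your normal induction.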